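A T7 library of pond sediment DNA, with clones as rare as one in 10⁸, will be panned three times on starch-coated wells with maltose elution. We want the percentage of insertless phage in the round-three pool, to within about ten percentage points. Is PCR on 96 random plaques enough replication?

Model answer: Sampling at a fixed early point overlooks anything that accumulates slowly, which matters if absence is read as inability. Carbohydrate binders on T7 may gain only about 15-fold per round, so one starting at one in 10⁸ needs six or more rounds to reach 10%. A search for it would fail here.

However, the question concerns only the composition of the round-three pool. Rare binders may well be missed, but at roughly one in 30,000 they cannot appreciably shift the insertless percentage, and their later rise is irrelevant. Ordinary binomial sampling applies, and 96 plaques give a 95% margin of at most about ten points. Stop at three rounds, test the 96 plaques, and report the percentage with its interval.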